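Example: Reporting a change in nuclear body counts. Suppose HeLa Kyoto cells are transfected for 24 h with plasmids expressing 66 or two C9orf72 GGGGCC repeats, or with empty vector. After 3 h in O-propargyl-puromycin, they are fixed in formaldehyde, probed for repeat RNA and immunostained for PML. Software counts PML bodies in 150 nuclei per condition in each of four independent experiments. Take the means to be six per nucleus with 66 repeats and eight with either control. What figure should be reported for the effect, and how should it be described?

Let's start with the arithmetic: six against eight is two fewer bodies per nucleus, a ratio of 0.75. Now suppose that figure misled us although both controls behaved. Where could that have happened?

We might look first at which nuclei were counted. Transient transfection misses some cells, so counting everything dilutes the effect. If, for illustration, half were transfected, a mean of six would imply about four in those cells. That changes the size without removing the decrease, and the RNA probe lets us check, so we should state whether nuclei were selected for repeat foci.

Next comes the software. If the repeats made bodies dimmer or more clustered, we could undercount them in that condition alone. We would have to miss one in four, which is a lot for bright, usually well-separated spots. A look at the segmentation overlays should be enough.

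Finally, O-propargyl-puromycin releases truncated proteins that can collect at PML bodies, so three hours of it is a stress. All groups received it, so the comparison is fair, although we haven't measured untreated cells.

We should therefore report 25% fewer PML bodies per nucleus with 66 repeats than with either two repeats or empty vector, six versus eight, in HeLa Kyoto cells after 24 h of transfection and 3 h of O-propargyl-puromycin. We calculate the confidence interval from the four experiments' paired means, and describe the effect as a reduction in body number, without claiming a loss of PML protein or function.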